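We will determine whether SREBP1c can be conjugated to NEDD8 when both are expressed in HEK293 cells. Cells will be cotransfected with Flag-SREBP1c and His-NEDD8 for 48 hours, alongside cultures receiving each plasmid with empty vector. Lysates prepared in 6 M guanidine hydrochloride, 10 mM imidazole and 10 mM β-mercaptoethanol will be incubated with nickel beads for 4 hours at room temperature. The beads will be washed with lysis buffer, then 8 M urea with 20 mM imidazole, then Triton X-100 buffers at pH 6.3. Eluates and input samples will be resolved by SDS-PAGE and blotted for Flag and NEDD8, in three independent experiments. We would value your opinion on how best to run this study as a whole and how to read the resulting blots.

The key detail is lysis in 6 M guanidine, followed by an 8 M urea wash. These conditions unfold proteins and inactivate deconjugating enzymes while preserving His-tag binding and isopeptide bonds. Could SREBP1c appear in the eluate merely by associating with NEDD8 or the beads? Noncovalent complexes will not realistically survive this treatment, and imidazole and the pH 6.3 washes suppress direct binding. The Flag-SREBP1c-only culture will reveal any residual background, which would run at the unmodified size. The design is sound as proposed.

Load matched inputs and eluates side by side, and remove guanidine from the inputs by precipitation, since it precipitates with SDS. Inputs should show comparable SREBP1c expression, and the NEDD8 blot should confirm recovery of conjugates.

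A positive result is a Flag band roughly 10 kDa above unmodified SREBP1c, or a ladder above it, found only in the cotransfected eluate. Seen in all three experiments, that demonstrates that SREBP1c can be covalently conjugated to NEDD8 when both are expressed in these cells.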